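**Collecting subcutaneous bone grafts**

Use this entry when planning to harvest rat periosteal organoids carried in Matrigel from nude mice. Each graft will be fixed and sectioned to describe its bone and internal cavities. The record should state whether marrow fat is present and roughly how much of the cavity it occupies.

1. Reserve fixed tissue for frozen sections, avoiding lipid solvents, because extraction is irreversible.
2. Process fatty marrow identically, to reveal staining failures.
3. Stain adjacent sections of both for perilipin and with Oil Red O. H&E is insufficient, since these grafts contain fat-like vacuoles negative for both markers.
4. If the control works, record double negatives as non-adipocytic spaces. Leftover Matrigel is likely, but these stains cannot establish that or wholly exclude missed lipid.
5. Measure vacuoles with perilipin rims and lipid as fat, since together these identify adipocytes.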